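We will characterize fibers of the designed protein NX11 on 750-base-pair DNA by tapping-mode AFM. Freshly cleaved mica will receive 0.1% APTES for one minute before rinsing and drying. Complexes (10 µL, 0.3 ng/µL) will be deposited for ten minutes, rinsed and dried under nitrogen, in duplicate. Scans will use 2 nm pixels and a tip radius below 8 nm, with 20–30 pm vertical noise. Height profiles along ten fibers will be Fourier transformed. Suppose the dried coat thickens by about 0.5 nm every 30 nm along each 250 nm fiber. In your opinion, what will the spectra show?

The sampling suits a feature of this size. A 250 nm fiber holds about eight 30 nm repeats, each covered by 15 pixels. A 0.5 nm peak-to-trough modulation is roughly 0.18 nm RMS if sinusoidal, which is six to nine times your vertical noise even before the transform concentrates it into a narrow band.

Could the support or DNA supply a competing periodicity? The mica lattice repeats at about 0.5 nm and the DNA helix at about 3.4 nm, both below your 4 nm sampling limit and strongly smoothed by the tip, leaving little to alias. APTES can add roughness of perhaps 0.1 to 0.2 nm, but this is irregular and spreads across many frequencies. To mislead you, it would need comparable power concentrated near 30 nm along differently oriented fibers, which is unlikely. Profiles from the adjacent surface will show you that background directly.

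Tip broadening is also too small to erase the pattern. An 8 nm tip passing over a 0.5 nm bump spreads it by roughly 3 nm on each side, so it can still reach the troughs between bumps 30 nm apart. It will widen the fibers and may round the profile, but it won't shift the spacing.

I expect a clear peak near 0.033 nm⁻¹, corresponding to the coat's 30 nm repeat, or about 90 base pairs if the DNA stays extended. Fiber length limits the bin spacing to 0.004 nm⁻¹, so individual peaks should fall around 28 to 31 nm and span a bin or two. A weaker harmonic near 0.067 nm⁻¹ may appear if the thickenings are sharp. Trim the ends, detrend each profile and average the ten power spectra rather than the raw profiles, whose phases will differ.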